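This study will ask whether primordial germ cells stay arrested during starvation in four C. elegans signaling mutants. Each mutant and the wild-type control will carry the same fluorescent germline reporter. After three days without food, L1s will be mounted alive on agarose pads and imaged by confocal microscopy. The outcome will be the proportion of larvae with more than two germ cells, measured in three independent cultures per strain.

All strains will share one preparation. Separate timing pilots would be warranted if larvae were being opened with pronase for antibody staining, where strains may need different digestion times, although that variation is poorly documented. Here the reporter is made inside living animals, so nothing is digested and no antibody has to cross the cuticle.

Cells will be counted blind to genotype from stacks taken with identical settings. We will compare each mutant with wild type, treating the culture as the unit of replication, and proceed without strain-specific calibration.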